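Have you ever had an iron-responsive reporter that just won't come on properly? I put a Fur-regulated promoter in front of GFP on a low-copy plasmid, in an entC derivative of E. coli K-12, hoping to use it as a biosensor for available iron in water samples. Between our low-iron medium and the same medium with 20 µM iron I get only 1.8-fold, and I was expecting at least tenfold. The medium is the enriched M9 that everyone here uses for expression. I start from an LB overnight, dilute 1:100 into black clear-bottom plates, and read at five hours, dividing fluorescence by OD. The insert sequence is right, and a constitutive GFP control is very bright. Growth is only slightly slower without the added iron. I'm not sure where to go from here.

Your low-iron medium probably contains enough iron to keep Fur repressing, since an entC strain should struggle when starved. Add 0, 50, 100 and 200 µM 2,2'-dipyridyl and compare with your iron-supplemented culture. Strong induction clears the construct. Likely causes, in order, are:

1. The enrichment supplies iron. Omit yeast extract and trace metals, use Chelex-treated casamino acids, and add back magnesium and calcium. If induction stays weak, compare with purified amino acids, since casamino acids can contain catechol-like iron carriers that E. coli might use.
2. LB carries iron over. Preculture in assay medium, wash twice, and read for 12 to 16 hours.
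3. Background compresses the ratio. Subtract medium blanks, then the fluorescence per OD of a promoterless control.

If dipyridyl fails, try a fur mutant. Dim cells there suggest weak expression, so strengthen the ribosome binding site or try the fepA promoter. Leave dipyridyl out of water samples, because it alters iron availability.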